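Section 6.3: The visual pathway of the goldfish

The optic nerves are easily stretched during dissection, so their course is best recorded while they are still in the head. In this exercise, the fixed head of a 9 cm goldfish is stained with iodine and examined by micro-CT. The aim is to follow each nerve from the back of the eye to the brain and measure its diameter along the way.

These nerves run between the two lenses, which absorb enough iodine to harden the X-ray beam. Staining the head intact therefore risks dark bands across the very structures being measured. Extract both lenses beforehand. Slit the edge of each cornea, divide the lens's ligament and muscle, and withdraw the lens without traction. Retain the eye cups, which hold the nerves in position. The cranium can remain sealed, since regularly refreshed stain penetrates a small head within days. Begin with four daily 50 mL baths of aqueous 1% iodine and 2% potassium iodide (w/v).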